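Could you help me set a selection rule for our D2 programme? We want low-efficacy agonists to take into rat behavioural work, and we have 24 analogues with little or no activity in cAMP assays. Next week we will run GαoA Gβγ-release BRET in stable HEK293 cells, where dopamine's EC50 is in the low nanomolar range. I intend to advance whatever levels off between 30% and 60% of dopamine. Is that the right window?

These signals arise through coupling so efficient that slight receptor activation can saturate the sensor. Expect your weak agonists, even cAMP-silent ones, to reach 95-100% of dopamine. Your window could discard exactly the compounds you want.

Use GαoA to confirm agonism, then select on the less amplified Gαi1 or arrestin maxima. If bias matters, fit operational-model transduction coefficients, log(τ/KA), subtract dopamine's, and test for differences between pathways.

Experience differs among labs, so first run the weak agonist aripiprazole. If it plateaus alongside dopamine, drop the GαoA window altogether.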